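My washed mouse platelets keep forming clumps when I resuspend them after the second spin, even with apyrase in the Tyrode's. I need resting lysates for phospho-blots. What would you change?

I would add prostacyclin before every spin. Apyrase removes released ADP, but it does little against activation by thromboxane, thrombin or tight pelleting. These are the changes I would make, in order.

1. Add PGI2 to about 0.5 µM immediately before each spin, including the second. It lasts only minutes at neutral pH, so keep the stock cold in alkaline buffer and use a fresh aliquot. PGE1 at 1 µM is a more stable alternative, but its effect lingers.

2. Pellet gently, at about 700 to 800 g for 5 to 8 minutes at room temperature, with little or no brake. Resuspend straight away with a wide-bore tip, avoiding bubbles and cold buffer.

3. Wash in calcium-free Tyrode's at pH 6.5, which suppresses aggregation. Resuspend at pH 7.4, still without calcium, at about 2 to 5 × 10^8 per mL.

4. Prevent thrombin formation with a clean, quick draw into ACD, about one part to six parts blood. Discard samples with clots, and if the bleeds are difficult, add heparin at 10 U/mL to the first wash.

To find the cause, split one preparation and spin it with and without PGI2, keeping everything else the same. If both halves clump, try the gentler spin and acidic wash. Stringy or gelatinous material suggests fibrin and points to the collection. Good preparations show a silky swirl against the light.

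Rest the platelets for 30 to 60 minutes at 37°C before lysis, because PGI2 raises PKA-dependent phosphorylation, and check that phospho-VASP Ser157 has returned to baseline. Lyse the suspension directly in concentrated sample buffer, or ice-cold 2× lysis buffer with protease and phosphatase inhibitors, to avoid another spin. Include a stimulated lane for comparison.

If clumping persists, drop to a single wash or use gel filtration on Sepharose 2B. Don't use a preparation that has clumped, even if it disperses, since its signalling will no longer be at rest.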